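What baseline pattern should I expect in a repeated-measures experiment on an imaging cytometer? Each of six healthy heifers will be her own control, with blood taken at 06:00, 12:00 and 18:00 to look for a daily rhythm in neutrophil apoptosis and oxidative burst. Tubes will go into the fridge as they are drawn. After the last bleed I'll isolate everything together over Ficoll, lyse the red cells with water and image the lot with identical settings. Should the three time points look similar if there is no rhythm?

Each reading will combine the state of the cells in the heifer with what happens during their wait and isolation. Your three samples will have waited twelve, six and roughly zero hours, so you should expect an apparent rhythm even if the animals have none.

The evening sample should be around 90% viable or slightly better. The noon sample will be nearer 80%, with a lower burst, and a third or more of the dawn cells will stain as apoptotic. Using each heifer as her own control does not help, because every heifer gets the same sequence of delays. Imaging will record the damage just as a conventional cytometer would, and swapping between EDTA and ACD won't preserve viability.

Here is how I would run it.

1. Give each bleed its own isolation and assay session. Start isolating within three hours of the first animal in that round, which should cost only a few points of viability.

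2. Use the same delay at every time point, such as one hour, and record it for each tube. Some readouts move even within the limit, with bead phagocytosis fluorescence about half again as high at three hours.

3. Keep waiting blood steadily at 4°C and away from direct contact with ice, which can cause clumping.

4. Beforehand, collect paired tubes from a few heifers. Isolate one straight away and the other after your real transport and longest intended wait.

5. Compare their burst and their annexin V and propidium iodide staining. Gate out only debris, pick out neutrophils with CH138A, and score double negatives as viable. A dye exclusion count would miss early apoptosis.

A meaningful shift between partners calls for trying a shorter wait first, and a longer wait is acceptable only if the pairs support it. Book three sessions, for example at 07:00, 13:00 and 19:00, and look for your rhythm in those data.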